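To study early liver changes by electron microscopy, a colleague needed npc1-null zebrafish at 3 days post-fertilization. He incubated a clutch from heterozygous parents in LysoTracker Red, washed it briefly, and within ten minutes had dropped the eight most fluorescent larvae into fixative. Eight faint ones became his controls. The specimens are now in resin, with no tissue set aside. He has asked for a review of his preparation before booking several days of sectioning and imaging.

Hold the stained larvae in dye-free water for two hours before deciding which to fix. Ten minutes after staining, normal fish are nearly as fluorescent as mutants, and they make up three quarters of the clutch. Given time, their olfactory placodes lose the label. Mutant placodes keep it for several hours, probably because their lysosomal compartment is enlarged.

The existing blocks should therefore be regarded as having unknown genotypes. A healthy liver in the supposed mutant group could mean either that disease starts later or that the animal was a sibling. A new collection takes just over three hours before sorting, which is cheap compared with sectioning the wrong fish.

He should start with another 3-day clutch and handle known wild types beside it. After two egg water rinses, both go into 1 µM LysoTracker Red DND-99 for one hour away from light. Three further rinses are followed by the full two hours in plain egg water, in darkness at 28.5°C. Multiple dishes should be started at intervals so that their waits match.

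He should then anesthetize small groups with 0.16 mg/ml tricaine and examine the placodes, just forward of the eyes, in the red channel. Lingering signal in the wild types means that the water needs changing and the wait extending. When they are dim, he can take the incross larvae that still fluoresce strongly, rinse them and proceed. These should amount to about a quarter of the clutch.

The evidence behind this selection is narrow, so he should save a tail sample from each euthanized larva before fixation and genotype it before cutting. That will also identify true wild types among the controls, since the dye is not known to distinguish them from carriers. Finally, a few unstained, genotyped specimens would show whether staining itself alters the structures he wants to examine.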